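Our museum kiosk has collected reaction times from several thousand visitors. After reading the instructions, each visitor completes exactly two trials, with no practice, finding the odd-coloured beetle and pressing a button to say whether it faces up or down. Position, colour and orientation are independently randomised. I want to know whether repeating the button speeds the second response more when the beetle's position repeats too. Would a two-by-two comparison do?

Yes, it would. Comparing a trial only with its predecessor can mislead in long runs, where responses from two or more trials back may help at other positions even though the latest one does not. Your visitors make just one response before the one you analyse, so there are no older trials to contribute.

Keep visitors who answered both trials correctly, and apply reaction-time limits chosen in advance. Classify each second trial by whether the button repeated and whether the position repeated. Regress its reaction time on those two factors and their interaction, adding colour repetition as a covariate. Including first-trial reaction time can absorb some of the variation in general speed. Each visitor supplies one outcome, so ordinary regression is sufficient.

Report the switch-minus-repeat benefit for the same position and for changed positions, each with a confidence interval. The interaction estimates the difference between those benefits and directly answers your question. Describe it as the position dependence of priming from the immediately preceding response, which is what the kiosk measures.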